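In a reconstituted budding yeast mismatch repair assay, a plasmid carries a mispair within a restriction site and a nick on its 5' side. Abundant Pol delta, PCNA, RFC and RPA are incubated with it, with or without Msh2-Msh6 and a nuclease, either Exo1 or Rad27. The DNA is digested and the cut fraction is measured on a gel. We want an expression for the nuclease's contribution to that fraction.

Start from the two ways a site becomes cuttable. Pol delta can displace the nicked strand, leaving a flap that slows one fragment, or nuclease-assisted repair can yield two normal fragments.

Call the polymerase-only yield D. A fixed-background model predicts D again when Msh2-Msh6 is added. But Msh2-Msh6 suppresses displacement through PCNA interaction, without needing to bind the mispair. The nuclease-free yield is therefore B = sD, where s is the surviving fraction.

That fraction depends on R = moles of Msh2-Msh6 / moles of PCNA trimer. It approaches zero near R = 1.3, with partial suppression at somewhat lower ratios. These values apply to purified yeast proteins on a CC mispair, so titrate R yourself.

Adding nuclease raises the yield to C. Its net contribution is C − B, or roughly C under strong suppression. Using C − D understates this by (1 − s)D, nearly the whole polymerase signal.

Thus the series runs D, almost zero, C. Measure all three, report mature product separately, and confirm that extra PCNA raises B.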